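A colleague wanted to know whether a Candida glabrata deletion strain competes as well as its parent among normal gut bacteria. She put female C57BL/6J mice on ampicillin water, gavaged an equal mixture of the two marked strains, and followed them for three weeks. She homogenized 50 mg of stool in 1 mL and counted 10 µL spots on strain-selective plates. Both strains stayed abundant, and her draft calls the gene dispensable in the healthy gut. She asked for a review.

The conclusion applies only to ampicillin-treated mice. Even one antibiotic disturbs the bacterial competitors that could expose a fitness defect, so the question needs mice on plain water.

Untreated mice can carry this yeast for three weeks at about 10³ CFU/g in the cecum. That evidence comes from one facility and the reference strain background. Elsewhere, similar doses can disappear within a week, for unknown reasons. She should therefore pilot the parent alone.

1. House acclimated, eight-week-old C57BL/6J females in several filter-top cages. Give standard chow and plain water from arrival, without antibiotics or immunosuppression.
2. Gavage 10⁸ cells once. Give separately housed controls buffered saline.
3. Collect each mouse's stool on days 1, 3, 7, 10, 14, 17 and 21, and its cecum on day 21. Early colonies may just be inoculum passing through.
4. Spread homogenates of weighed samples on chromogenic Candida agar, including undiluted material.
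5. Calculate CFU/g as colonies × dilution factor × homogenate volume ÷ (plated volume × grams of sample).
6. Report the fraction of mice positive alongside log CFU/g.

Her spots need replacing. One colony in a 10 µL spot represents 2,000 CFU/g, so a colonized mouse could easily look negative. Spreading 0.1 mL on each of five plates lowers the limit to 40 CFU/g.

She can repeat the competition if most pilot mice plateau and remain positive on day 21 while controls stay negative. A low plateau counts as success, and the mutant's defect may then appear as clearance. If the parent disappears, she should check inoculum viability and the detection limit, while accepting that the loss may be real. In that case, ampicillin at 1 mg/mL in the water is a fallback, but her claim would remain limited to a disturbed gut.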